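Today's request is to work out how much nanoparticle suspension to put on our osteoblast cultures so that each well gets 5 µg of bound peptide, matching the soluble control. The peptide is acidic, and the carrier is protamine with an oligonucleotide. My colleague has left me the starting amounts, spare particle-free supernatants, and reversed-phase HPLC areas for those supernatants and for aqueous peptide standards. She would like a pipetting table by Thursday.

My volumes depend on that curve. Lacking protamine, the standards may have left peptide in the HPLC for later injections, which harsher gradients won't necessarily prevent. I would then underestimate bound peptide and overdose the cells.

I'll rerun the standards and spare supernatants, each with an extra 75 µg/mL protamine, provided they remain clear and the peaks separate. That amount is only a lightly tested starting point, so a protamine-only blank after the top spiked standard must be essentially peptide-free. Then each volume in mL is 5 divided by (applied minus free peptide), using pre-spike concentrations in µg/mL.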